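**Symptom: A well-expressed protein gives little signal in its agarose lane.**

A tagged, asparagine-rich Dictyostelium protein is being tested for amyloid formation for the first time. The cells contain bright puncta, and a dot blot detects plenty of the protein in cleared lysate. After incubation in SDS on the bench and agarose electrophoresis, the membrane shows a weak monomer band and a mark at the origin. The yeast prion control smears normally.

**Possible cause:** Certain amyloids cannot move into the gel until they have been boiled, perhaps because heat breaks up oversized assemblies. This is sparsely documented, so test it directly before recording a negative.

**Action:** Prepare two tubes from one lysate, spun at only 1,600 g for 10 minutes, in buffer containing 1% SDS and 50 mM DTT. Boil one for about 7 minutes. Leave the other unheated, since boiling would erase a heat-sensitive amyloid. Load them in adjacent lanes, treat amyloid and soluble controls likewise, and keep the origin in the transfer.

**Interpretation:** A polymer smear from either tube is evidence of amyloid. If it appears only after boiling, or withstands boiling, record heat-resistant amyloid, provided the heat-sensitive control dissolved. Insisting on conversion to monomer would discard the toughest aggregates. If both tubes yield only monomer, no amyloid was detected. If nothing migrates, examine the clearing pellet and the transfer.

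**Confirmation:** Look for thioflavin T-positive puncta that withstand 10 minutes in 10% 1,6-hexanediol with a permeabilizing agent.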